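Where does an error go when a model is forbidden to correct it? Cattle breeders validate DNA-based predictions by estimating their genetic correlation with a real trait. The predictions contain noise, probably from faulty pedigrees and genotypes. Fixing that noise at zero should push it into the genetic variance and shrink the correlation.

Population geneticists date range expansions from peaks in the distribution of DNA differences. A model permitted only one expansion follows the dominant peak when there are two, so sites with one history receive different dates. In both cases, an untested restriction resurfaces as an apparent finding.

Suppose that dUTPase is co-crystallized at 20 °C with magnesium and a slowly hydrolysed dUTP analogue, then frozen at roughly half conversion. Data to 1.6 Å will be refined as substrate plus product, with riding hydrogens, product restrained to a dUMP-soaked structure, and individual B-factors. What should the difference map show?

The product pose is dictated, like the zero noise or the single expansion, so any error must emerge elsewhere, here in the map. Its location is a matter of observation, so far in one dUTPase. Product made in the crystal keeps its inverted pose even without ordered metal or leaving group. Soaked dUMP relaxes by about 1.6 Å, vacating the new oxygen's site. Expect a positive peak within bonding distance of phosphorus, easily mistaken for a pentacovalent intermediate.

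Loosening the geometry won't decide the matter, because that intermediate can fit just as well. The reference should come from identical co-crystals aged to completion without fresh analogue. Collect several ages, extending beyond four days, and confirm that the β- and γ-phosphates have vanished from omit maps. Build the remaining phosphate from density, superpose it on the mixed structure, and check whether an oxygen lands in the peak.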